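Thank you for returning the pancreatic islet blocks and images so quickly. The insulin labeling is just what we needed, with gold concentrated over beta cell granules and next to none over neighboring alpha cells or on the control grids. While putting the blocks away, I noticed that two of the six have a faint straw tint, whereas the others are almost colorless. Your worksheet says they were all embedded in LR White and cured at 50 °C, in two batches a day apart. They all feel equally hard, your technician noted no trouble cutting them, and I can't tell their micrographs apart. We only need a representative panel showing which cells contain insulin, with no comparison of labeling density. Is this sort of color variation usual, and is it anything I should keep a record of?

Yes, that's usual. Cured LR White ranges from nearly colorless to pale yellow, and small differences in curing or resin age can shift the tint. With equally hard blocks, easy sectioning, matching micrographs and clean controls, there's nothing to fix or repeat.

A line in your notebook is plenty: note which two blocks are tinted, their embedding batch if known, and that cutting and labeling were unaffected. It needn't go in the methods or legend.

Store them dry and away from light, and choose your panel from any of the six. A field with a labeled beta cell beside an unlabeled alpha cell would make your point nicely.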